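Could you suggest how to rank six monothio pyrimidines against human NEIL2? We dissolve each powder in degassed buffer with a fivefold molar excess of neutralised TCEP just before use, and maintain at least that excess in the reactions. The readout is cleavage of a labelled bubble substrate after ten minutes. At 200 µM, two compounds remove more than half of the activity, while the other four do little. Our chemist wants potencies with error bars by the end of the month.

Run standard dose-response curves and rank the compounds by IC50. Such rankings go wrong when thiones sit in DMSO and form disulfides that attack the enzyme's zinc finger, since apparent potency can then reflect how far each stock has oxidised. Your solutions are freshly made in buffer with excess TCEP, which keeps the compounds reduced. That source of error is absent, so keep your preparation as it is.

1. Confirm that product accumulates linearly for the full ten minutes. Adjust the enzyme so that uninhibited reactions consume no more than about 10% of the substrate.
2. Fix one substrate concentration, one enzyme batch and one preincubation time for the whole series. This matters most, because IC50 values are comparable only under the same conditions.
3. Make ten twofold dilutions of each compound, starting at 2 mM or its solubility limit. Hold TCEP constant at the level required by the top dose, and check the pH.
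4. Include vehicle reactions and enzyme-free blanks containing that same TCEP concentration. Also run the top dose without enzyme to reveal any effect on the label or DNA.
5. Calculate percentage activity as 100 × (sample − blank)/(vehicle − blank).
6. Fit activity = 100/(1 + ([I]/IC50)^h), where [I] is the compound concentration and h is the slope. Add a fitted lower plateau only if the data define one.
7. Repeat on three separate days from new weighings. Average the log IC50 values, calculate a 95% confidence interval, and convert back to concentrations.
8. For compounds that never reach half inhibition, report the IC50 as greater than the highest soluble dose tested.

Send your chemist the ranked table along with the assay conditions. Treat compounds as tied when their difference is within the day-to-day uncertainty, and take the best forward for the usual tests of reversibility and inhibition mode.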